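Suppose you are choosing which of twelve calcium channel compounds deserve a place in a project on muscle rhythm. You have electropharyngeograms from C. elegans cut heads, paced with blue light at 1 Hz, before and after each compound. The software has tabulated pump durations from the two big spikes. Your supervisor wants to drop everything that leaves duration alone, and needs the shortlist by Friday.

Before you cross anything off, ask where the clock stopped. The big E spike starts the contraction, and the big R spike marks repolarization of the corpus. The terminal bulb repolarizes later, at a little spike called r. A compound that delays only r looks inactive in your table. The L-type antagonist nemadipine-A, for instance, can lengthen paced wild-type pumps with little change in E-to-R.

So go back to the traces, hide the labels, and skip the first five pumps of each train. Software finds r unreliably, so look by eye for a small recurring deflection with R's polarity, anywhere between R and the next pump. Full duration is t(r) − t(E). If you can't see r, enter it as missing, never as R, and report how often that happens in each group. Build your shortlist from two-sided tests on per-animal changes.

The evidence here rests on one drug, and results differ among labs. Check it yourselves by filming the grinder in treated and control worms before you discard a compound.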